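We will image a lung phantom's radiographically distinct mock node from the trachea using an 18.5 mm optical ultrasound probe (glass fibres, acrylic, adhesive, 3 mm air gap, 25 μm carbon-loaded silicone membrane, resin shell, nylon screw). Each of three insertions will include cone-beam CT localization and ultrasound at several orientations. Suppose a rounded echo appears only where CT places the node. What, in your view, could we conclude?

Let's begin with what each image responds to. Ultrasound shows changes in acoustic impedance, while CT shows X-ray attenuation. They are physically independent, so we need to ask what could make them agree falsely.

Could the probe spoil the CT that we use to locate it? Serious streaking usually needs dense material, especially metal. Here we have acrylic, adhesive, resin, nylon, a very thin silicone film and fine glass fibres. The glass and the air gap might cause mild local shading, but that would have to hide or displace a radiographically distinct node to matter. With these materials, that is unlikely.

Could something else produce a rounded echo? The tracheal wall, a trapped bubble or reverberation within the probe could all return sound. So let's picture the phantom without its node. Probe reverberation would stay at a fixed place in the image as we turned. The wall would give an extended echo at many orientations, and bubbles would tend to change between insertions. None should repeatedly appear at the node's depth and bearing and vanish when we face elsewhere. An air pocket attached to the node could, but it would tend to give a harsh reflection with reverberation behind it, and it would still mark the node's boundary.

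Could air hide the signal? The internal gap lies on the optical side of the membrane, so outgoing sound need not cross it. Air between the membrane and the tracheal wall would block transmission, but that would remove the node's echo, and seeing one at the right depth indicates adequate coupling.

We can reasonably conclude that the probe detects and localizes the mock node through this phantom's tracheal wall, with CT independently supporting the identification across three insertions. That establishes feasibility in the phantom, while performance on real nodes, with cartilage and different tissue contrast, remains a separate question.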